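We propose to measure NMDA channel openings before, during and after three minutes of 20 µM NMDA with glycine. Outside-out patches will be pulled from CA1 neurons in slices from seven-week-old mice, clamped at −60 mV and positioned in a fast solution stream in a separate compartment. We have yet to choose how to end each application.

Review: A timed agonist exposure followed by recovery raises the question of whether the response will stop when delivery does. It may persist where tissue retains the drug and the response amplifies its action. That is probably why some neurons in slices of this age remain depolarized after washout: residual NMDA keeps acting while depolarization relieves magnesium block. Those experiments call for five minutes of the antagonist APV, at 100 µM, straight after NMDA.

Your excised patch lacks what that process requires. No surrounding tissue holds the agonist, and the clamp prevents channel opening from depolarizing the membrane. Simply switch the stream back to agonist-free solution and record the channels as they close. No antagonist step is needed.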